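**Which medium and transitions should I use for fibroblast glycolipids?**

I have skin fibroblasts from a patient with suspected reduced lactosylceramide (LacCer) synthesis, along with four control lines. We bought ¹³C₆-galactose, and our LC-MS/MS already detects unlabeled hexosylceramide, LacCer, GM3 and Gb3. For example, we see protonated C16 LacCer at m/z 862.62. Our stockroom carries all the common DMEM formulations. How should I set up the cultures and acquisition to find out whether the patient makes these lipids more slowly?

**Best answer**

The usual first attempt is glucose-free DMEM and a single +6 transition for each lipid. Both are likely to cost you signal.

Above all, stay with 25 mM glucose. Dilution arguments predict better labeling without it, yet labeling is reported to drop considerably, even in ordinary low-glucose medium. Fibroblasts burn galactose poorly, so they may lose more in synthesis than they gain in enrichment. That explanation has not been tested.

1. Put roughly 100,000 cells in each well of a 12-well plate.
2. A day later, change directly to fresh growth medium containing 25 mM glucose and 2.5 mM ¹³C₆-galactose. Skip any starvation step.
3. Collect all five lines at 7, 14, 24 and 38 hours. Add internal standards and extract 30–50 µg of protein per sample.
4. Add 6.02 per labeled hexose to each singly charged precursor. Your LacCer needs both 868.64 and 874.66. Use M+6 for hexosylceramide, M+6 and M+12 for GM3, and M+6, M+12 and M+18 for Gb3. Amino sugars pick up little label and can wait.
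5. Total the labeled LacCer, GM3 and Gb3 per milligram of protein, because new LacCer keeps being converted into the other two.
6. Verify that this total climbs with time and that M+12 dominates labeled LacCer and GM3. An epimerase passes label from UDP-galactose to UDP-glucose, so M+6 alone would read low by a factor of three or more.
7. Judge the patient against the spread of all four controls at each harvest. You can confirm a deficit with a ³H-sphingosine pulse of one to two hours.

This is a workable recipe rather than a proven optimum, and it gives absolute flux only if precursor enrichment is also measured. The glucose advice has limited, qualitative support. To test it, label for 24 hours at 0, 5 and 25 mM glucose with equal tracer. Examine both the labeled fraction and the amount per milligram, since they can disagree. Do not predilute the restricted samples, which will probably be the faintest.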